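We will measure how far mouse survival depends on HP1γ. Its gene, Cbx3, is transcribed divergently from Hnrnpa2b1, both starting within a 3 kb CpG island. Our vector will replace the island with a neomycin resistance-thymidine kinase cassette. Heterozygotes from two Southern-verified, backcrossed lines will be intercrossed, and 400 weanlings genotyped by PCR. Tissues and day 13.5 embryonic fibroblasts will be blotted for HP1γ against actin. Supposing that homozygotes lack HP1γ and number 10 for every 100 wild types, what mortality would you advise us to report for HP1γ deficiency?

A homozygous embryo experiences this allele as the loss of a promoter region serving two genes. Both copies of the island are gone, so its cells lose the normal start sites for Hnrnpa2b1 as well as Cbx3. As maternal RNA and protein run out, they face a shortage of both HP1γ and hnRNP A2/B1, an abundant protein involved in RNA splicing, transport and stability. Every later stage, including birth and the first feeds, takes place in that state.

For this to be harmless to the interpretation, Hnrnpa2b1 would need to keep nearly normal expression from elsewhere, or its loss would need to have no effect on survival. The first is unlikely when its promoter has been removed, and the second cannot be assumed for such a widely used RNA-processing protein. It could account for a little, most or all of the deaths.

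The planned checks cannot separate these possibilities. Both lines carry the same deletion, Southern blots confirm only its structure, and backcrossing cannot separate two effects of one lesion. The HP1γ blot would look exactly as hoped while the second protein went unnoticed. By weaning, the affected animals have mostly disappeared, leaving selected survivors.

Homozygotes and wild types should be equally frequent, so 10 per 100 implies about 90% loss before weaning. Among 400 pups, that corresponds to roughly 13 homozygotes and 129 wild types.

That figure should be reported as the mortality associated with homozygous replacement of the shared Cbx3–Hnrnpa2b1 island. No mortality for HP1γ deficiency alone can be derived from it. The better design deletes an essential downstream Cbx3 coding exon, leaves the island intact, removes the selection cassette and confirms normal Hnrnpa2b1 RNA and protein. If the island allele is made anyway, hnRNP A2/B1 should be blotted in the same samples, and rescue with a Cbx3 transgene would test how much of the lethality depends on HP1γ.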